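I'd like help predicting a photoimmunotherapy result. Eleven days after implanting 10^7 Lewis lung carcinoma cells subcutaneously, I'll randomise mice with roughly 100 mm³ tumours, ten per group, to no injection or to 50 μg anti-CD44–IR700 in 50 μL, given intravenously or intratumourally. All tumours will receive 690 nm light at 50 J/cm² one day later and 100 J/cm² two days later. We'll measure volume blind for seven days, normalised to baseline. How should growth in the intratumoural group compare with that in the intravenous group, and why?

Let's start with how much conjugate is present when the light comes on. If intravenous delivery gives roughly 5–10% of the dose per gram, a 0.1 g tumour receives only about 0.25–0.5 μg. CD44 on blood cells and normal tissues may reduce that further. Direct injection starts with 50 μg, so retaining even a tenth gives us ten to twenty times more. Light then damages the membranes of cells carrying the conjugate.

Could poor distribution erase that advantage? Some of the 50 μL will leak, and some regions may be missed. But the injection is half the tumour's volume and has a day to spread and bind. We would need most of the tumour to remain poorly covered, whereas surviving pockets are more likely, and these would mainly cause regrowth.

We also measure bulk, which includes fluid and dead tissue. Swelling could hide killing for the first few days, but should matter much less by day seven. Conversely, injection injury might slow growth, although a single small injection is unlikely to restrain this aggressive tumour for a week. Without photochemical killing, we would expect all three curves to rise roughly together.

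We should therefore expect the slowest growth in the intratumoural group, intermediate growth after intravenous dosing, and the fastest growth with light alone. The reason is greater tumour-bound IR700 at illumination. The gap should be clearest late in the week and much smaller than the difference in delivery, with growth delay more likely than cure.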